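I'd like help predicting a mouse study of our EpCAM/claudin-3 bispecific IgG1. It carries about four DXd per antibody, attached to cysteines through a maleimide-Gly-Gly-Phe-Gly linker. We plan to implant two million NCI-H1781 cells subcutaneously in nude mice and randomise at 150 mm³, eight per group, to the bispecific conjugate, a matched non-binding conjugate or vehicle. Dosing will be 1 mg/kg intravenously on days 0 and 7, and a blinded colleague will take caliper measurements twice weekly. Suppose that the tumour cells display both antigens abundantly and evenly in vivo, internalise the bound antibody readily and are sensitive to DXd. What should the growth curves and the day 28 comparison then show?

Let's count roughly what we deliver. A 20 g mouse receives 20 µg, or 130 pmol of antibody carrying 530 pmol of DXd. If a few percent reaches the tumour, we deliver around 100 nM payload cumulatively per dose, against low nanomolar sensitivity. That leaves room for efflux.

Could we lose the drug in circulation first? Gly-Gly-Phe-Gly is fairly stable in mouse plasma. Maleimide exchange sheds some payload over days, but most would have to disappear within the first day or two to defeat delivery. That is unlikely, and we redose on day 7.

Could abundant antigen trap the conjugate near vessels? We have perhaps tens of picomoles of sites against a few picomoles arriving, so coverage will be uneven. Released DXd diffuses into neighbouring cells, however, so this should limit the depth of response without abolishing it.

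We therefore expect vehicle tumours to grow steadily, with the non-binding conjugate close to them or slightly below. The bispecific curve should separate within one to two weeks, slowing, stalling or shrinking. At day 28, those tumours should be clearly smaller than both controls, although at this modest dose we may see residual tumour and some regrowth.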